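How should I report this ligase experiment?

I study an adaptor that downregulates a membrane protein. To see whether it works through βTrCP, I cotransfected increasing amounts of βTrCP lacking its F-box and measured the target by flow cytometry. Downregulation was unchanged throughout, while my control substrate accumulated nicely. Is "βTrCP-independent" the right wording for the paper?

Rescue by F-box-deleted βTrCP depends on the substrate and the readout. A target that needs the ligase can stay suppressed across a whole titration while the control responds. The evidence for this is narrow and the mechanism unsettled, but your wording for now should be "inconclusive."

To get an answer, prepare four lines: parental cells, a βTrCP1/βTrCP2 double knockout with all alleles sequenced, and that knockout stably expressing each paralog alone. Knockdown may leave enough protein to work. Separate add-backs control for clonal effects and reveal whether the paralogs are interchangeable.

Within each line, calculate fold effect = signal without adaptor / signal with adaptor. Dependence appears as a collapse toward one that the relevant paralog reverses.

Where possible, also compare wild-type adaptor with a mutant unable to bind βTrCP. They should converge in the knockout and separate on add-back. If they never converge, consider whether the mutation breaks another interaction.

You can write "independent" once downregulation survives in a verified double knockout that rescues a known dependent target.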